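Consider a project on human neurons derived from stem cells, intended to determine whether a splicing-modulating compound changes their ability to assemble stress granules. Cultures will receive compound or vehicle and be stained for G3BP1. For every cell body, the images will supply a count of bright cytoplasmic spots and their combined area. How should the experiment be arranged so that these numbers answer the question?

Measure vehicle and compound both with and without arsenite, starting at 0.25 mM for the final 30 minutes. The reason follows from what produces a spot.

As simple bookkeeping, write the measured signal as S = G + P, where G comes from canonical granules and P from other G3BP1 puncta. G requires both a stress and a cell able to respond. Without stress, G is near zero whether that ability is intact or lost. The unstressed comparison therefore cannot reveal suppression. Isoginkgetin and prolonged pladienolide B nearly eliminate arsenite granules in U2OS cells. In neurons this is not established and needs checking.

To expose a decrease, G must be large in controls. Stain all four conditions for G3BP1 and eIF4B, and adjust arsenite until most vehicle-treated neurons form granules. Then compare the two stressed groups.

G depends on size as well as number, and an inhibitor's effect can build slowly. Six hours of pladienolide B, for instance, only shrinks granules in U2OS cells. Hence record area and percentage positive at several pretreatment times.

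Next, a rise in S could come entirely from P, as it does with madrasin. If the compound alone produces spots, co-stain for eIF3b, eIF4B and RPS6. Separately apply cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM), with canonical granules as controls. Madrasin puncta carry none of these three proteins and survive both drugs. Assign the spots using all the tests together.

Finally, a fall in G might be peculiar to one compound or stress. Check it with SF3B1 siRNA (72 hours) or a second inhibitor other than madrasin, and with thapsigargin (1 μM, one hour). These practical checks strengthen the observation without proving that splicing mediates it.

Report suppression if stressed granules are consistently fewer or smaller. If they are unchanged and the compound alone gives no spots, report no detectable effect at that dose and time.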